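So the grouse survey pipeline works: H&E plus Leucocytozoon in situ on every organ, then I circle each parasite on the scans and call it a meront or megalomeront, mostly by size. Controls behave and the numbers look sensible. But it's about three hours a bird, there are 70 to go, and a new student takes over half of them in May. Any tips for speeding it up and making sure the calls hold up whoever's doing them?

I'd let software find the parasites, and change the calling rule before the student arrives. Size alone is unreliable, because a young or glancingly cut megalomeront can be as small as a meront, while ordinary meronts packed inside a vessel can mimic one thick-walled megalomeront. The probe labels them all, so your controls won't reveal that.

1. Write a one page key based on morphology. Call a megalomeront when the parasite occupies one greatly enlarged host cell with an enlarged nucleus (the central body). Meronts lack that extreme host cell change. Cytomeres and a thick wall aren't enough, since clusters have both. Include categories for intravascular meront clusters, for undetermined stages and for gametocytes, which the probe also labels, with photographs of each.
2. Train a pixel classifier in QuPath, which is free, on in situ scans from five or six birds. Include negatives, pigment and weak staining, then have it create and measure the outlines in batches.
3. Test it on several other birds you have already scored, checking misses by organ and parasite size. Keep a quick low power sweep of each H&E, since mature or degenerate stages can label weakly.
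4. Review the detections beside the matching H&E and assign classes with a shortcut. Check neighbouring sections for doubtful ones, and keep size as a separate measurement. If a large walled body still shows no central body, immunostain an adjacent section for smooth muscle actin. Call it a cluster only when wall labelling agrees with vascular features such as a cellular lining, luminal erythrocytes or branches. Otherwise leave it undetermined.
5. Score about 100 mixed structures independently with the student. Aim for roughly 90% agreement within each class, discuss the differences, and repeat on a fresh set.
6. Divide the birds randomly within site, age and season, hide their identities, and both score every tenth bird to catch drift.

If automatic detection is still poor after a couple of days, use one click per parasite for counts and outline only a systematic sample. For heavily infected organs, score a fixed grid of fields with a random start and record the area examined.

Your existing circles remain useful as training data. Recheck a sample against the new key, especially near your old size cutoff and among large bodies lacking a central body, since it isn't known whether clusters matter in grouse. If many calls change, relabel the earlier birds so the whole survey follows one rule.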